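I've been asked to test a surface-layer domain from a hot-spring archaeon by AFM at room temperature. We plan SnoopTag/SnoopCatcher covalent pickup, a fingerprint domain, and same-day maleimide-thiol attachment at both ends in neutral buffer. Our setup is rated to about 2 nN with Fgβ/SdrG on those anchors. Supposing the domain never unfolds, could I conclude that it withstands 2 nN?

I would be borrowing a limit from attachments that get reused and applying it to attachments that don't. If surviving a load improves a link, its rating includes that history.

My anchors would have no such history. They might break early, and I would credit the domain with resisting a force that it never felt.

SpyTag pickup can give lower maxima than a strong reversible handle on maleimide anchors, probably because repeated pulls hydrolyse the rings into a stronger form, while a single pull finds them closed. I suspect that Snoop pickup behaves likewise, and its detachment forces will tell me. I'll measure those for fingerprinted single tethers and claim stability only up to the forces reached, stating the loading rate. To test nearer 2 nN, I'll make an Fgβ/SdrG version.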